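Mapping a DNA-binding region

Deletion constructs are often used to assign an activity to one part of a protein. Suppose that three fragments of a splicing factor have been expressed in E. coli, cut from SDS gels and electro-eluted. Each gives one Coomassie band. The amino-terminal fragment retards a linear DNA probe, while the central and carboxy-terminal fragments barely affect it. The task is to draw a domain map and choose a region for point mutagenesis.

Postpone the map, because bacterial RNA can survive SDS purification and conceal a fragment's DNA binding. Digest half of each preparation with RNases A and T1, mock-incubate the remainder, and titrate both against DNA. Include DNA with RNase alone and both protein portions without probe. Score a fragment as negative only if it stays soluble and is RNA-free by stained gel and A260/280 (about 0.5–0.7 after removing digestion products). If RNA persists or protein precipitates, try anion exchange or on-column urea washes with refolding, then retest before choosing residues.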